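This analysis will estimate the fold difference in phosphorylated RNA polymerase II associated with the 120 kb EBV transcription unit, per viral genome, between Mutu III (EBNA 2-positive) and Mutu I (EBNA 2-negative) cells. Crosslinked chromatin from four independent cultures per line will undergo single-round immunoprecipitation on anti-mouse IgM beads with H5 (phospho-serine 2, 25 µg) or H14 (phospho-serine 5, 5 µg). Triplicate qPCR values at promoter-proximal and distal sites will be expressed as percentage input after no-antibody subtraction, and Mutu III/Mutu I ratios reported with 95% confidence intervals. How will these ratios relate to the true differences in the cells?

Let's first see whether anything runs out. IgM is about 900 kDa, so 5 µg supplies roughly 3 × 10¹² molecules and 25 µg about five times that. If we assume ten million cells with roughly 100,000 polymerases each, we have 10¹² polymerases, only some phosphorylated. Repeated epitopes and limited bead capacity could still make single-round capture incomplete. But tens of viral genomes carrying tens of polymerases each represent only around one percent of that pool. Host polymerase sets the competition, so with matched chromatin amounts we should recover a similar fraction in both lines. The viral difference cannot itself saturate the reagents, and shared losses cancel, as do the different antibody doses within each ratio. Percentage input also corrects for viral copy number.

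Could a higher signal just mean more polymerase? It could, but our target is phosphorylated polymerase per genome, which includes that increase. We would need total polymerase measurements only to claim more phosphorylation per enzyme.

Then we consider the denominator. Where Mutu I approaches the no-antibody value, subtraction makes the ratio unstable. A signal of 0.01 ± 0.01% against 0.2% clearly establishes a large increase, but supports only a lower bound on its size.

We should expect the ratios to track the true differences approximately at each site, most likely with Mutu III higher, and with no major distortion from single-round capture. We can report fold differences for each antibody where both lines exceed background, and lower bounds where Mutu I does not.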